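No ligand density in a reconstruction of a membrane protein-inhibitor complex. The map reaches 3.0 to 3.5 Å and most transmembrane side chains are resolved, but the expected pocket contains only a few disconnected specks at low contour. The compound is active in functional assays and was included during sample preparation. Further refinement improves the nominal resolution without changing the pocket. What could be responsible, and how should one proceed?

Low occupancy is the best bet, since a well-occupied, ordered inhibitor should show at this resolution. In order of likelihood, consider these causes:

1. Too little compound reached the protein or stayed on it. Hydrophobic inhibitors precipitate, stick to plastic and partition into micelles. Even a very tight binder can be missing if added only at extraction, because binding in membranes may not hold in detergent. Include it throughout purification if supply allows, but above all dose the purified protein: add 100 to 200 µM, solubility permitting, for one to two hours on ice before freezing. Aim for at least threefold excess over sites, with DMSO around 1% or less. Retention varies between systems, so compare maps with and without this dose.
2. The purified protein binds poorly. Restore any ions, lipids or partners present in the functional assay, match its pH, or move into nanodiscs.
3. Bound particles are averaged with empty ones. Try 3D classification without alignment, using three to six classes and a mask covering the surrounding helices, since the ligand alone gives little signal.
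4. The compound binds elsewhere or in several poses. Search the whole unsharpened map, ideally against an apo reconstruction, including densities assigned as lipid.

Give the existing data a few days, but the most informative test is binding in the exact grid buffer, by thermal shift, ITC or radioligand. Weak binding points to sample conditions, whereas tight binding favours dosing or processing. Pocket side chains that have moved relative to apo also hint at binding.

If a saturated sample still looks empty, try a more soluble or higher-affinity analogue and test the site by mutagenesis.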